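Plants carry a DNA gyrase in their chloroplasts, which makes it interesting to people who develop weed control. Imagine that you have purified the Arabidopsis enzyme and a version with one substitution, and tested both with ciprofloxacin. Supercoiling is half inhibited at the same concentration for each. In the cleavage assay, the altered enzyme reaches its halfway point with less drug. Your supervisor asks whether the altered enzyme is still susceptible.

Ask yourself: halfway to what? Each midpoint refers to that enzyme's own ceiling. A resistant enzyme can reach a tiny ceiling early, and the drug can still block its catalysis while trapping hardly any broken DNA.

So saturate both enzymes under matched conditions, having checked their drug-free activity. Measure linear plasmid as a percentage of input, subtract each enzyme's drug-free cleavage from its plateau, and divide the variant's result by the wild type's. A severalfold loss supports resistance. You may say "susceptible" only when both height and potency survive.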